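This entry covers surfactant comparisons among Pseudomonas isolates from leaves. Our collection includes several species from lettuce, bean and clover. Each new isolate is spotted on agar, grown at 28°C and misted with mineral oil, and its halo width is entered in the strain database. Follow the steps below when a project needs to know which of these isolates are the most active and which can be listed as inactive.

1. Spot 5 µL of each culture on two plates, using three or more independent cultures. One plate must remain free of oil for extraction.
2. After equal growth, mist the first plate, photograph it at once and measure from colony edge to halo edge. This records reach, but can underrate species whose surfactants move poorly.
3. Vortex each colony from the second plate in 500 µL of sterile water for 10 seconds. This is the essential addition, because it samples material that never left the colony. Match turbidity when growth differs.
4. Measure the diameter of a 20 µL drop after one minute on flat Parafilm. Active extracts spread wider without having to cross agar. Water and 1% SDS provide the negative and positive references.
5. Enter two rankings, with ties for differences within replicate error. Averaging them would hide a small halo paired with strong spreading, which suggests retained surfactant.
6. Repeat conflicting results. Their frequency is unknown, so every isolate gets both tests.
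7. Require two negatives before entering "inactive," since water can also miss very hydrophobic compounds.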